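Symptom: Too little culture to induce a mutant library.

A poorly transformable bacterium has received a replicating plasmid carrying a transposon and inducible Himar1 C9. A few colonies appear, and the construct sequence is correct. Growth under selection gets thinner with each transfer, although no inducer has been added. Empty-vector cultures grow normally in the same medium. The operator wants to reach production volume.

This pattern can arise when leaked transposase destroys donor plasmids or disrupts essential genes, with losses compounding every generation. Repeating the transformation leaves that process intact. Replace C9 with the intermediate Himar1 E137K, controlled by both an inducible promoter and a riboswitch, and induce more cells to compensate. The cause is inferred and tolerance varies by host, so passage under selection for the full production period beside empty-vector, transposon-only and transposase-only controls. If only the complete construct fades, step down to Q131R-only or wild type. Keep the strongest enzyme that remains stable.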